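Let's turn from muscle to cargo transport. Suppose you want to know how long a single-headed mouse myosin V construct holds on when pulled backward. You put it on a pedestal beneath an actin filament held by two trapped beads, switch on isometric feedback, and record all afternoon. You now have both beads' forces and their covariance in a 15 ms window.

These traces arise because binding suppresses the beads' shared motion, while feedback loads the myosin through the steered bead. But under feedback, covariance can flick all the way up without release. Your detector then reports two short attachments, and you overestimate the rate.

So before discarding or measuring anything, ask two questions of each gap. Is it under two windows, here 30 ms? Does the steered bead's force stay off baseline throughout? Merge only if both answers are yes. We know this behavior from cardiac myosin, so look for it in your own traces.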